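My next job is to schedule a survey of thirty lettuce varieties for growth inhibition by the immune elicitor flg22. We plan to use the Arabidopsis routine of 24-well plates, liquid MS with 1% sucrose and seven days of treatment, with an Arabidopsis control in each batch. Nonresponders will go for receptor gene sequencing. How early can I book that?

The booking depends on a trustworthy shortlist, and mine would come from conditions tailored to a different organism. Equal treatment can suppress a trait in one subject while leaving it intact in another. I remember that the helper fibroblasts needed by donor lung cells make stem-cell-derived lung cells lose their identity markers, so matched cultures understate their resemblance.

Lettuce could be similarly ill served by the Arabidopsis medium. I would then find too many nonresponders and pay to sequence normal receptors.

In poppy, 1% sucrose can hide flg22 inhibition despite a working Arabidopsis control, possibly by making defence affordable. I don't know that lettuce behaves this way, so the schedule needs room to find out.

I'll start with a few varieties in 0% and 1% sucrose, each with water or 5 µM flg22, using at least eight seedlings per group and matching MS strength and medium replacement. Two successive runs should take three to four weeks. If sucrose-free medium gives healthy controls and more reliable inhibition, the survey will use it. I'll book sequencing once that medium is settled.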